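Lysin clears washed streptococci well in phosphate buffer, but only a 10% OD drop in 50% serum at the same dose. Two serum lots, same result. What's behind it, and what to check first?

The likeliest cause is the salt in serum, since many lysins that work well in dilute phosphate bind cells poorly at physiological ionic strength. Next come binding to serum proteins or blocking of the cell surface, then inactivation by proteases. Two matching lots make a bad batch unlikely, though both could contain neutralising antibodies.

First check that the loss is real, because serum adds background absorbance and can clump streptococci. Subtract a cell-free serum blank, include cells in serum without enzyme, and plate for viable counts at 0 and 60 minutes. Good killing with little clearing means the readout is the problem. Some lysins lag before clearing cells in an unfavourable buffer. Serum may or may not have that effect, so follow the OD for three hours and plate again, alongside the enzyme-free cells, to tell delayed lysis from lost activity.

In the same experiment, compare your buffer, buffer with 150 mM NaCl at pH 7.4, and 50% serum, each at one, three and ten times the dose. Check the serum pH too, as it turns alkaline in air, and add 25 mM HEPES if needed. If saline reproduces the loss, you need more enzyme or a more salt-tolerant variant.

If saline is fine, preincubate the lysin in serum for 0, 30 and 60 minutes, then dilute into buffer and assay. Progressive loss suggests degradation or instability, which a western blot can help distinguish. Immediate inhibition that more enzyme overcomes suggests binding, so try buffer with 20 mg/mL albumin and IgG-depleted serum to find the culprit, and base further dosing on killing in serum.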